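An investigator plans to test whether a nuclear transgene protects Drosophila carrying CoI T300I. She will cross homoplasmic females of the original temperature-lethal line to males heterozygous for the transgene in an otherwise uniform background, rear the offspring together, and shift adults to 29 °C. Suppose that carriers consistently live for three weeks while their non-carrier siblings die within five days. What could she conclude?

Unexpected health in a mutant assembled from different stocks invites the question of whether a necessary companion variant has been lost. Such a variant is harmless alone, so its replacement goes unnoticed and can pass for a cure. This happens when T300I is remade in most stocks: their mitochondrial CoIII has proline at residue 109, in place of the leucine required for lethality.

That explanation needs a change of mitochondrial haplotype, and this cross provides none. Both groups inherit the original mutant mtDNA from the same mothers, while the fathers supply only nuclear genes. The early death of non-carriers confirms that this mtDNA remains lethal.

She could conclude that the transgene insertion prolongs survival of T300I adults at 29 °C. The ordinary sibling comparison supports that reading, with no need to match the fathers' mtDNA.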